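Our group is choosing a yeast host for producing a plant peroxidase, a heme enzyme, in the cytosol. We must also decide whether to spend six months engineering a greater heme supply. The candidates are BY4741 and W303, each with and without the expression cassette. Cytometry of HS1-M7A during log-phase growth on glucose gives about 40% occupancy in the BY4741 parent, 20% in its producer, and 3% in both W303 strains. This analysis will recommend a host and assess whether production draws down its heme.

**Origin of the readings.** Heme binding quenches the sensor's green fluorescence, so occupancy reflects both free heme and sensor affinity. BY4741 has a defective HAP1 allele and enough free heme to hold M7A in midrange. W303 has functional Hap1, which keeps free heme much lower, apparently in large part through cytosolic catalase removing the peroxide that mobilizes heme. Its M7A is usually almost empty. Taken at face value, our data could wrongly suggest both that W303 lacks heme and that production costs it none.

**Steps.**

1. We will confirm the HAP1 genotype of each host before applying any published baseline.

2. We will remeasure the W303 pair with HS1, which should be about 70% occupied in the parent and can therefore report a decrease. The BY4741 pair will keep M7A, because HS1 is saturated there.

3. We will calibrate each sensor in each strain, taking R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells. For an eGFP/mKATE2 ratio R, occupancy is (R − R_empty)/(R_full − R_empty).

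4. We will read both sensors in the parents and keep, for each host, the one whose downward range most clearly exceeds replicate noise. This check matters because the W303 expectations rest on few cultures. We will repeat it in the production medium and at the harvest phase.

5. We will check catalase activity wherever occupancy is unexpectedly high, since peroxide can raise it by tens of percentage points.

6. We will assay total heme separately. Hap1-defective cells tend to contain about a quarter less despite their larger free pool.

7. We will compare each producer with its own parent using the same sensor, and report occupancy.

**Decision.** Low M7A with well-loaded HS1 will not count against W303. We will choose the host by its yield of active enzyme. A clear occupancy drop in that host's producer will justify testing whether extra heme improves the yield before we commit to engineering.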